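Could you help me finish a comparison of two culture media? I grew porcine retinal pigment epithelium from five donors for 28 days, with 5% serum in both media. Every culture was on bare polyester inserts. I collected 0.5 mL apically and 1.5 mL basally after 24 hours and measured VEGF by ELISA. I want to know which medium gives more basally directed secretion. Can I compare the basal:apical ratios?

Yes, go ahead. That ratio can understate polarity when collections last only a few hours and inserts carry coatings. Your membranes are all bare, and you collected for a full day, so that concern does not apply.

Convert concentrations to amounts first. Your ratio is (basal concentration × 1.5 mL) ÷ (apical concentration × 0.5 mL), and values above one indicate basal bias. Average replicate inserts within each donor and medium, then compare the media using log ratios paired by donor. Report the difference with its confidence interval.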